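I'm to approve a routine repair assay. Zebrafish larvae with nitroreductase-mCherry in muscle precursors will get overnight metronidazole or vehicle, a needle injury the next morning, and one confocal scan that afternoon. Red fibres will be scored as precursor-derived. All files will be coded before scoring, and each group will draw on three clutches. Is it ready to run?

Scorer bias is the usual complaint, but coding the files covers it.

I'm less happy about assigning a signal to whatever holds it when a nearby source is shedding the same material. Bystanders then score positive. In single-cell secretion assays, antibody wanders between the tiny particles housing each cell, and non-secretors appear to secrete.

My shedding source would be the killed precursors, and my bystanders the needled fibres. I'd overestimate repair in precisely the group meant to lack it.

So it isn't ready. After ablation, injured fibres can turn red temporarily without fusing with anything, probably by taking in released mCherry, and vehicle controls won't reveal this. I'll add scans of the same myotomes before injury and daily for three days. Fibres already red, or red early and then fading, will be listed and excluded. I'll accept only enduring label that arrives from about one to two days.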